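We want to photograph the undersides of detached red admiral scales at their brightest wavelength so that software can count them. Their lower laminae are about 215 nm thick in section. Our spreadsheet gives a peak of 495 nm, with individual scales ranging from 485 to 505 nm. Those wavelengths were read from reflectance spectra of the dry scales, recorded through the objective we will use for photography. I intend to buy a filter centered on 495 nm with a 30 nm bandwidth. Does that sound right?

Yes, center it on 495 nm. Extra care is needed when a peak has been calculated from sectioned thickness with an index of 1.56. Real peaks can then turn up 40–80 nm further red, equivalent to 20–25 nm more lamina, for reasons that tilt and metal coating do not account for. Reports of that effect vary among laboratories, so anyone relying on such a calculation should check it with their own paired sections and spectra.

Your wavelengths were read directly from spectra taken through the imaging objective. They already describe what the scales reflect, and the thickness never entered into them. Adding an offset would move your filter off the peak.

Proceed in the ordinary way. A 30 nm band passes about 480–510 nm, which covers your range. Confirm that the lamp and camera work well there, and mount the scales dry and underside up, as they were for spectroscopy. Use a dark background, set the exposure so the brightest scales do not saturate, and compare the software's count with a hand count on a few fields.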